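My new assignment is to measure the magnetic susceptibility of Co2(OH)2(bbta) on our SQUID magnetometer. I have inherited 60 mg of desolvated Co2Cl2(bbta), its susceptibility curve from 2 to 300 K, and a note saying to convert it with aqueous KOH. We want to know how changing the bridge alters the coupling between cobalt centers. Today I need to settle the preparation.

KOH is the established route, but it can also make Co(OH)2, probably by drawing cobalt out of the framework. The magnetometer would add that impurity's signal to mine, even with every chloride gone.

I will use plenty of weak base instead. My 60 mg gets three successive 60 mL portions of 1 M aqueous ammonia, for 24 hours apiece at room temperature. This supplies hydroxide steadily at only about 4 mM. The case against KOH is thin and labs disagree, so I must check diffraction and elemental composition before fitting anything.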